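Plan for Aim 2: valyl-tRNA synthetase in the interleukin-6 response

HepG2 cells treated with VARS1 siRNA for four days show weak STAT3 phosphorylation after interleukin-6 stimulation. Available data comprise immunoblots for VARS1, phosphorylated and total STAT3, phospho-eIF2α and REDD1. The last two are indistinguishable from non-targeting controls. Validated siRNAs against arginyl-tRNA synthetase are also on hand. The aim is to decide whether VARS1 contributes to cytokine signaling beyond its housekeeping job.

Immunoblots record amounts, and an amount can hold steady while the rate of production collapses. A protein settles at its synthesis rate divided by its degradation constant, both of which can shift over four days. Translation can also fall without eIF2α phosphorylation. Normal markers are therefore compatible with losing well over half of synthesis. This has been examined for very few synthetases and cell types, so we will determine the deficit here directly.

Primary measurement. On day four, cells in nutrient- and serum-replete medium will incorporate [³⁵S]methionine/cysteine for two hours. The groups will be VARS1 siRNA, arginyl-tRNA synthetase siRNA at similar knockdown depth, non-targeting siRNA, and a blank given 100 µM cycloheximide 30 minutes before labeling. Acid-precipitable counts will be normalized to cell number and entered into this formula:

Relative synthesis = (knockdown − blank)/(non-targeting − blank).

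Comparators. Each synthetase needs its own value, because depletion depth does not predict residual translation. A comparator that preserves both synthesis and STAT3 signaling will not be cited as support for specificity. Should the affected pathway prove to control translation in these cells, we will deplete its core component and label again to estimate that contribution.

Matched inhibition. If VARS1 loss reduces synthesis, we will titrate cycloheximide to give measured deficits on either side of the knockdown value. Exposure will last the entire four days, with fresh drug and medium each day, and end with the same interleukin-6 stimulus. A lactimidomycin series will test whether the outcome holds for a mechanistically different inhibitor.

Endpoint. We will analyze phosphorylated over total STAT3 and also present each separately, so that loss of STAT3 protein is not mistaken for weaker activation.

Decision rule. If the inhibitors blunt the response as the siRNA does, reduced translation remains a viable explanation. If they do not, we will consider general inhibition unlikely and pursue two remaining possibilities: selective loss of a pathway regulator and a function outside translation.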